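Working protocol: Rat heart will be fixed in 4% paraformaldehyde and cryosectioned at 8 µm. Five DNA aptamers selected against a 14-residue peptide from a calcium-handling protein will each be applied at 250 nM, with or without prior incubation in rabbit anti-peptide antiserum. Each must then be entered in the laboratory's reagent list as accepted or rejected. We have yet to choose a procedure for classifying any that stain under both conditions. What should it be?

Comments: This step has to interpret an absence of competition, which is inherently ambiguous. Two binders can ignore each other because they are on different molecules, or because they are on different parts of the same one. Calling a serum polyclonal makes the second possibility easy to forget, but many clones can all recognise one dominant stretch. Automatically rejecting your persistent stainers would thus remove any good aptamer that binds outside the rabbit's preferred region.

A 14-residue peptide has space for two epitopes, and antiserum may cover only one. Staining under both conditions therefore doesn't itself show off-target binding. List those aptamers as unresolved and proceed as follows.

1. Bind the serum's antibodies to protein A beads. Incubate half with 3 µM peptide and half without for an hour, then wash three times.
2. Add each aptamer separately at 1 µM for an hour, including a blocked one, if available, as a negative control.
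3. Wash three times, elute with 0.15 M NaOH, neutralise with equimolar HCl, and quantify by real-time PCR.
4. Repeat the staining with aptamer premixed with 12.5 µM recombinant target, including an unrelated aptamer as a control.
5. Accept candidates that show peptide-dependent enrichment, selectively lose staining, and pull down the target from heart homogenate.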